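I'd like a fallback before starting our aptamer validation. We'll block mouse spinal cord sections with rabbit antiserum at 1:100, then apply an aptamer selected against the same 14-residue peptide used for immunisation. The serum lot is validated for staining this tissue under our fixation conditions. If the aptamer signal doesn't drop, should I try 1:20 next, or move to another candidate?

You needn't suspect that fixation keeps the antibodies from binding, given how the lot was validated. What both your options assume is that blocker and probe want the same piece of the target. When they want different pieces, raising the dose just fills the blocker's site more completely.

Your rabbit may have made antibodies to only seven or eight of those residues, leaving the aptamer the rest. Then 1:20 would fail too, and make a sound candidate look still more convincingly off-target.

Since unchanged staining can't separate a free epitope from a wrong molecule, try a sandwich next. Coat protein A beads with the serum, give half 3 µM peptide for an hour, and wash three times. Add 1 µM aptamer, wash, elute in 0.15 M NaOH, neutralise with equimolar HCl, and compare copies by qPCR. Enrichment with peptide points to a second site, especially if a blockable aptamer shows none.

Then return to sections with 250 nM aptamer plus 12.5 µM recombinant target, which should suppress its staining but not an unrelated aptamer's. Change candidates if these tests fail with working controls.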